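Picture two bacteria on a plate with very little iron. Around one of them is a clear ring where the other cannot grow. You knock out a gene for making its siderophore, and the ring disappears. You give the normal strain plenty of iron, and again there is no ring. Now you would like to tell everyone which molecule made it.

So far, you have switched off one pathway twice. Any other antimicrobial that depends on it would have disappeared both times. So purify the siderophore and put it on that same lawn, in the amount the bacterium really makes, beside iron-loaded and solvent controls. Do you get the whole ring? Next, try other low-iron media and other inactive mutants. Can you find plenty of siderophore with no inhibition? If so, it is probably insufficient. It earns the name of inhibitor when a realistic dose does the job and the activity purifies with it.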